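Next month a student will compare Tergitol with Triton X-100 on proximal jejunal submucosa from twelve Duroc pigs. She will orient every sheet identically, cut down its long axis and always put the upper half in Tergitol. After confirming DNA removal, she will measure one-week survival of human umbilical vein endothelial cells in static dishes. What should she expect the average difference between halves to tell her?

Endothelial cells can survive much better on this tissue's smooth region than on the wrinkled region alongside, even when DNA and imaging checks agree. If her halves follow those regions, then

average difference = detergent effect ± region gap + average noise.

More pigs reduce only the noise, so she could confidently choose the worse detergent. The region gap cancels when the compared pieces share a region. She should therefore cut along the visible boundary, randomize pieces to both detergents within each pig and region, and calculate day-7 differences separately for smooth and wrinkled tissue.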